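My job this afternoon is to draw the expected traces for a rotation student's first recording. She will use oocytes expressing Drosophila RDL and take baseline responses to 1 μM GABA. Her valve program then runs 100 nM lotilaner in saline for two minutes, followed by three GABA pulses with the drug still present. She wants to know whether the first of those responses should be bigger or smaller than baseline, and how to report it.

Ordinarily I would draw a smaller response after an antagonist, a habit that can give the wrong direction when drug and agonist first arrive together. Lotilaner delivered with low GABA to unexposed fly RDL can lift the opening peak by about a third before later pulses are inhibited.

Her program, however, gives lotilaner alone for two minutes. The receptors will already be preincubated when the first test pulse arrives, so I have no reason to draw an overshoot. The ordinary picture is right, and her program can stay as it is.

I will sketch steady control responses followed by three clearly reduced ones, beginning with the very first. I will label the heights as schematic, because the exact depth of block at her GABA concentration is something she will measure.

For the report, she should confirm that the baseline is steady and calculate 100 × treated peak / last baseline peak. Subtracting that from 100 gives percent inhibition. Her legend should state both concentrations and the two-minute exposure.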